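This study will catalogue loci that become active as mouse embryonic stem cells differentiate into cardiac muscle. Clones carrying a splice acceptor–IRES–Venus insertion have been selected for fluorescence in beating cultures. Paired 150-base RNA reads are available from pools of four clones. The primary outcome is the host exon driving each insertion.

We will locate junctions from within Venus, because cryptic splicing just before the reporter could remove the IRES and defeat searches at the designed acceptor without abolishing fluorescence. Both read orientations will be searched for an initial Venus segment absent from the mouse genome, with a Venus-matching mate required. Each hit will be followed upstream until cassette identity ends, then trimmed and mapped. Junctions must follow a cassette AG and coincide with a mouse splice donor. Since bypass is untested for this vector, we will report the acceptor observed for every locus.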